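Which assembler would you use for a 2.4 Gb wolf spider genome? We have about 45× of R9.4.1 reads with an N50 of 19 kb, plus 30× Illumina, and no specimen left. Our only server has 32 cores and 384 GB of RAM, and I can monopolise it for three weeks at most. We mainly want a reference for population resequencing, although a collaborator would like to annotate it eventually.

I'd use wtdbg2, which should fit your RAM and leave time for polishing. Flye often assembles better, but could exceed 384 GB here.

1. Assemble with `-x ont -g 2.4g -t 32`, then run wtpoa-cns. Allow a few days.
2. Polish with one round of Racon, then Medaka with the model matching your basecaller.
3. Run two Illumina rounds of NextPolish, since residual indels would spoil annotation.
4. Check BUSCO (arachnida) and Merqury, and use purge_dups if haplotigs remain, because they compromise SNP calling.

If the draft is badly fragmented, try NextDenovo before polishing, with a cutoff around day ten. Alternatively, rerun wtdbg2 with uncompressed k-mers (`-p 0 -k 17`), which can span different gaps. If that recovers different BUSCO genes, try quickmerge, checking that completeness and contiguity improve without extra duplication. Flye is worthwhile if you can borrow a 1 TB node. If you have the raw signal and GPU access, rebasecall first with an R9.4.1 super-accuracy model.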